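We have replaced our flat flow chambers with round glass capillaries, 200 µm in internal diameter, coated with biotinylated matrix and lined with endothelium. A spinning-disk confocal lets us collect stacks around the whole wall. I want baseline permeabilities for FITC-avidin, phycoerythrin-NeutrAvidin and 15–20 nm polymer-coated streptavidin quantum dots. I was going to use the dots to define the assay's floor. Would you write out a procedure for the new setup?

The dots may well give your highest reading, so do not use them as the floor. Diameter orders tracers only within one pathway. Your proteins squeeze through junctions, whereas these dots appear to cross the much larger area of the cell bodies. Plan for an apparent dot permeability near four times avidin's, with the large protein at roughly a third of avidin's.

1. Calibrate in capillaries without cells. Confirm that signal is proportional to concentration and that the coating can bind far more tracer than a run delivers. Take background from lined capillaries before adding tracer.
2. Perfuse each probe at about 0.1 µM in 1% albumin. Sum the luminal fluorescence over a fixed length to obtain I₀.
3. Every two minutes for about twenty minutes, briefly wash out free probe and sum the wall fluorescence, I, over that length. Use whole stacks so that both intensities represent amounts.
4. Fit the slope, which gives flux because bound tracer accumulates. Calculate P = (dI/dt)(V/A)/I₀. For a cylinder, V/A is a quarter of the diameter, or 0.005 cm here. Time in seconds gives P in cm/s.
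5. Map deposits onto cell outlines and nuclei. Lines and three-cell corner spots mark junctional passage, while a diffuse layer suggests transit through cells. End with 10 nM platelet-activating factor, since resting protein deposits are faint.
6. Repeat the dot run without biotin, or remove the cells and confirm that signal remains. Dots trapped in thin cytoplasm can mimic captured dots, so report their permeability as apparent until then.
7. Stain the glycocalyx with lectin, because damage to it may raise dot flux severalfold with little change for avidin.
8. Assess junctional size selectivity from the two proteins alone.

The expected ratios rest on one cell type and one dot formulation, with no fluid flow across the wall. Let your own rates and deposit maps decide whether they carry over.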